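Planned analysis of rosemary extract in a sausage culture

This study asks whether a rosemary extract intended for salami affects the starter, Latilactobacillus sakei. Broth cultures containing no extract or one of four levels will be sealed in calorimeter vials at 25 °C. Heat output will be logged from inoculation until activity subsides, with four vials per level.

Our endpoints will be maximal rate and apparent nutrient affinity in each metabolic phase. Early growth rate alone could falsely clear the extract, since these properties can compensate and later phases may respond differently.

We will chart heat flow P against cumulative heat H, delimit phases using peaks and shoulders, and fit each separately to P = r0·H·(H0 − H)/(H0 − H + Hf). H0 denotes extrapolated heat at nutrient exhaustion. Maximal rate r0 and half-saturation constant Hf, which rises as affinity falls, will both be reported relative to the matching control phase.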